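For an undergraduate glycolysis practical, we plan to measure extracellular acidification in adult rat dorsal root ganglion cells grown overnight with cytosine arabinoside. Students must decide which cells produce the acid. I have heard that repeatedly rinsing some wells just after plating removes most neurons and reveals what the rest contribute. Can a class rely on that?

Counting alone would assign nine-tenths of the acid to non-neuronal cells, yet rinsed wells acidify little.

A mixed well's rate, M, is the neuronal output plus G × q, where G counts non-neuronal cells and q is their individual rate. A rinsed well holding g such cells gives W ≈ g × q. Their share is therefore about WG/(gM).

This is approximate, since q might change when neurons leave, but it tests what counting merely assumes. Have students assay both well types together, obtain G and g by NeuN and DAPI staining, and argue from that share.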